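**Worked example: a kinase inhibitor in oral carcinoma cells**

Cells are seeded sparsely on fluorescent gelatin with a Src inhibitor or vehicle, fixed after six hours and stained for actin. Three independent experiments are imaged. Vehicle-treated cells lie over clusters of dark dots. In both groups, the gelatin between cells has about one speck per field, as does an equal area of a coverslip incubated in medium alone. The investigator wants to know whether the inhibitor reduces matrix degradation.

The standard measurement beneath cells is appropriate here. It becomes incomplete when cells release proteases, sometimes on vesicles, that digest gelatin elsewhere. Distant degradation can then change more than local degradation, so it needs a separate count per cell-free area, with live tracking on the same gelatin to assess footprints. In this example, however, the gaps have no more specks than gelatin that never met a cell. There is no distant signal to explain, and the analysis proceeds as usual.

1. Code the image files so that the scorer does not know the treatment. Confirm that cell density and imaging settings are comparable.
2. Threshold the actin channel and fill holes to obtain a mask of each cell. Exclude cells cut by the image border, since some of their spots may be out of view.
3. Count the dark spots within each mask. If software is used, choose one threshold and size limit against manual counts, check that small spots are retained, and apply those settings throughout.
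4. Inspect the overlap between spots and actin puncta. Coincidence supports identifying a spot as an invadopodium.
5. Calculate the percentage of degrading cells as 100 × cells with underlying spots ÷ all cells scored.
6. Calculate local activity as underlying spots ÷ degrading cells. If spots merge, use degraded area beneath the cells in both groups instead.
7. Summarise each readout for each experiment, and compare inhibitor with vehicle using the three experiments as the replicates.

The two readouts answer different questions. A fall in the percentage means that fewer cells degrade detectably, whereas a fall in local activity means that those still degrading make fewer spots. Both should be reported, along with a sentence stating that the gelatin between cells matched the blank. Together they are sufficient to answer the investigator's question.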